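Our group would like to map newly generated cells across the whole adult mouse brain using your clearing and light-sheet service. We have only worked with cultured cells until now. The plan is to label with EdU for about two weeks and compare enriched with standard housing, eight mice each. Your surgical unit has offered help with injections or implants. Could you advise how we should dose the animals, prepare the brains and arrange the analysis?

I would give EdU at 25 to 50 mg/kg intraperitoneally, once daily for 14 days, using 5 mg/ml in sterile saline. Have the surgical unit inject both groups at the same time of day, and monitor weight, since repeated EdU can be toxic. Drinking water or subcutaneous minipumps cover more of the day, but intake may vary with housing, and implants can hinder running. If you choose a pump, keep delivery systemic. BrdU infused into the rat ventricle seems to label mainly nearby cells, and EdU in mice may do the same, which would skew a whole-brain map.

Perfuse a day after the last dose to measure accumulated new cells, or four weeks later for survival and neuronal identity. Use PBS followed by 4% PFA, postfix overnight at 4°C, and store in PBS. Avoid azide preservative, which competes in the click reaction.

For clearing, I suggest an iDISCO-style protocol with a far-red azide. Pilot two or three brains plus an EdU-free control first, and cut one open to check that labeling reaches the center. If it does not, use hemispheres and repeated changes of fresh cocktail.

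Image at roughly 2 to 4 µm per pixel, register the autofluorescence channel to the Allen atlas, and validate automated detection against blinded manual counts. Make the dentate gyrus your primary outcome and control the false discovery rate elsewhere. Spread each group over several cages, account for cage statistically, and mix groups within processing batches.

Most labeled cells outside the neurogenic regions will be glia, so reserve tissue for NeuN and Olig2 staining.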